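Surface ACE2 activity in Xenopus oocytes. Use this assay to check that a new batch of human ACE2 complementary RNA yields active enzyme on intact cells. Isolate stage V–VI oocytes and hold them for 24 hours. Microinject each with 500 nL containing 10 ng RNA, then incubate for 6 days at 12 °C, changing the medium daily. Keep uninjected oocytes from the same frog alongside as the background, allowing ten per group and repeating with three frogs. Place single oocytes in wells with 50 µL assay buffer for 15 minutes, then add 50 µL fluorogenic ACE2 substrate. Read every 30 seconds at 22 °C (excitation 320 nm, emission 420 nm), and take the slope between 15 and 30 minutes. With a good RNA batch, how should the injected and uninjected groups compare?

Your comparison assumes that the two groups differ only in ACE2 expression, but only one group is injected. Ordinarily that matters little. A fine puncture made while delivering about 50 nL reseals long before six days have passed, and taking a slope removes any constant fluorescence offset.

The volume here changes that. A stage V–VI oocyte is roughly 1.0 to 1.3 mm across, giving a total volume of about 0.5 to 1.1 µL, much of it yolk. Injecting 500 nL adds roughly half to all of its own volume, and is ten times the usual dose of fluid. Most oocytes would rupture or extrude cytoplasm and RNA, then deteriorate during incubation. The 10 ng of RNA is reasonable, and six days should allow expression in healthy cells even at 12 °C.

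Any damaged survivors would also be poorly matched to your controls. Leaking cells can release peptidases that may cleave the fluorogenic substrate, or admit substrate to intracellular enzyme, including ACE2 that never reached the surface. That produces a rising signal, which neither taking the slope nor subtracting intact uninjected oocytes would cancel. A high reading could therefore reflect damage, and a low one could reflect dying cells despite good RNA.

As written, expect mostly burst or dying injected oocytes beside healthy controls, with no valid verdict on the batch. Check whether 500 nL is a transcription error, and deliver the 10 ng in 50 nL, at 0.2 µg/µL. Include controls injected with 50 nL of water, assay only visibly intact cells, and confirm that an ACE2 inhibitor such as MLN-4760 removes the signal. With those changes, a good batch should give a clearly steeper, approximately linear rise than the low background of both control groups.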